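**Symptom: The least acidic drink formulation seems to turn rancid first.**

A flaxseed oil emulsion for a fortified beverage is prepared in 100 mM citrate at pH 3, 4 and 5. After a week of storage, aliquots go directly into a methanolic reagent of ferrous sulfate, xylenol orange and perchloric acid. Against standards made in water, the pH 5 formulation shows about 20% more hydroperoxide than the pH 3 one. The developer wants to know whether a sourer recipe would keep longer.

**Check first:** A gap this small could come entirely from the measurement. In the FOX assay, a fixed amount of hydroperoxide can yield roughly a quarter more color in pH 5 citrate than in pH 3 citrate. Strong acid in the reagent does not erase the difference, and standards in water cannot account for it.

**Action:** Build three calibration curves, one in each formulation's own citrate stock at 100 mM, each with a blank. Add 150 µL of fresh reagent to 30 µL of standard or sample, and measure at 570 nm after 15 minutes at room temperature, making sure the mixtures are clear. Subtract the corresponding blank from each sample and divide by the linear slope for its pH. Blank subtraction alone is insufficient, because the sensitivity itself changes.

**Interpretation:** Reformulate only if the gap survives. The size of this bias rests on sparse evidence with cumene hydroperoxide, so also spike each emulsion with a known amount of lipid hydroperoxide and confirm that recovery is equal.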